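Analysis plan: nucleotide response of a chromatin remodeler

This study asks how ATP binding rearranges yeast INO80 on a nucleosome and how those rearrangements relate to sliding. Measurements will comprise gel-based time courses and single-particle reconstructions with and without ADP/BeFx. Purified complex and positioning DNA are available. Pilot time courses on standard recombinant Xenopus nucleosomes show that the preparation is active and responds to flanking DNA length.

Sliding rates and conformations of yeast INO80 depend on the species that supplies the histones. Xenopus histones slow it by well over tenfold and conceal its nucleotide response while leaving length regulation intact. The pilot therefore does not validate its substrate.

The primary substrate will contain yeast H2A, H2B and H3, plus Xenopus H4, an acceptable stand-in for this enzyme. All-Xenopus nucleosomes on the same DNA will serve as the comparator.

Before imaging, both will be assayed at 10°C with 40 nM enzyme and 10 nM nucleosomes. We will fit the remodeled fraction to y = p + (y0 − p)exp(−kt), where y0 is the initial value, p the plateau and k the rate constant, and report the ratio of rate constants.

Particles from both nucleotide conditions on the primary substrate will be classified together and traced to their origins, retaining good particles without Arp8 module density. Outcomes will be nucleotide occupancy, lobe closure, DNA unwrapping and module density. Any association between weak density and speed will be reported as correlative.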